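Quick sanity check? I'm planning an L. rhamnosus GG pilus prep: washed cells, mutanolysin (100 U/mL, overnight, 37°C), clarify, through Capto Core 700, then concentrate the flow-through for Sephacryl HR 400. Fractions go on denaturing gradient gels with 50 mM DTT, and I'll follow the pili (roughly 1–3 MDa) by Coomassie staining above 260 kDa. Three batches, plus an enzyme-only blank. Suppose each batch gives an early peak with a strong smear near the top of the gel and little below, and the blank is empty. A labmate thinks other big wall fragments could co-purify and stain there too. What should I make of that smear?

The useful question is what could remain very large after SDS and DTT while also binding Coomassie strongly. SpaCBA pili fit both requirements. Their subunits are joined by sortase-made isopeptide bonds, which survive denaturation and reduction, and their variable lengths produce an unresolved ladder or smear near the top of a gel.

The labmate is right that large wall fragments could co-purify, since both columns select mainly by size. However, polysaccharides, teichoic acids and peptidoglycan stain poorly with Coomassie. To explain a strong smear, the fragments would need to carry substantial covalently attached protein. Overnight mutanolysin digestion should release most such proteins with small wall remnants, so a mixture dominated by them is unlikely to stay almost entirely at the top of the gel.

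Membrane vesicles or protein aggregates from lysed cells could also elute early. These would mostly dissociate in SDS and DTT to give many lower bands, and the nearly empty lower gel argues against much contribution. The empty blank excludes the enzyme preparation as the source, although it says nothing about contaminants from the cells.

The smear is therefore best read as polymeric pili, and it is a reasonable guide for pooling the early fractions. An anti-SpaA or anti-SpaC blot, or mass spectrometry of the excised smear, would confirm its identity. Pili are probably the dominant protein in the pool. Unstained wall carbohydrate may accompany them and would need its own assay if purity by mass matters, but it is an unlikely explanation for the staining.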